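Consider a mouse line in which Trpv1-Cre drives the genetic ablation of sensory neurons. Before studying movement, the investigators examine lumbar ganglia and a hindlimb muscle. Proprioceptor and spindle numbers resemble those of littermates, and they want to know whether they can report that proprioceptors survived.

1. This driver is already active in embryos. Which proprioceptors does that endanger?

It endangers some that express Trpv1 prenatally, supply back muscles and contact median motor column neurons.

2. Why are the normal results insufficient?

Limb proprioceptors are molecularly different and dominate lumbar ganglia. Losing half the back type would lower lumbar totals by only about 5%.

3. What else should be compared with littermates?

Count parvalbumin/Runx3 neurons in T6-T9 ganglia, innervated spindles and tendon organs in erector spinae, and VGLUT1 boutons on median versus lateral column motor neurons.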